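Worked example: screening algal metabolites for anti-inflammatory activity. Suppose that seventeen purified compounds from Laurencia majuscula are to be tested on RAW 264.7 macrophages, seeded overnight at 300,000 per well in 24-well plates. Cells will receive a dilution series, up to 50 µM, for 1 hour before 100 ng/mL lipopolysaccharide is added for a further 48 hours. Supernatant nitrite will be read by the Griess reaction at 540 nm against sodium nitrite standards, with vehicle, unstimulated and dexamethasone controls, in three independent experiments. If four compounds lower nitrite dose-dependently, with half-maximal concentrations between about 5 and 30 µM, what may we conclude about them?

Lipopolysaccharide induces nitric oxide synthase in macrophages, and the nitric oxide produced is oxidised to nitrite, which accumulates in the medium. The Griess reaction measures the total in each well. That total depends both on how much each cell makes and on how many living cells are present during the 48 hours.

Could the compounds simply be reducing cell numbers? To matter, they would have to kill cells or restrict growth at the concentrations that lower nitrite, and here that is quite plausible. Laurencia is rich in halogenated terpenes and related lipophilic metabolites, many of which are cytotoxic at micromolar to tens of micromolar concentrations. Two days is ample time for such effects, and losing half the cells early could roughly halve the nitrite without any specific action on inflammation.

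Dose dependence does not help, because toxicity also rises with dose, and it would repeat in all three experiments. The vehicle control accounts for the solvent, the unstimulated wells give the baseline, and dexamethasone shows that the response can be suppressed. None reveals whether cells survive the test compounds.

We should therefore measure viable cells in the same wells after removing the supernatant, at every concentration and with lipopolysaccharide present. An MTT or ATP assay, backed by cell counts, would do. A compound that halves nitrite while viable cells remain at roughly 90% of the stimulated vehicle control, and becomes toxic only at several times that concentration, is a credible hit worth following with iNOS and cytokine measurements. If the nitrite and viability curves fall together, cell loss explains the result.

For now, we may conclude only that four compounds reduce nitrite accumulation. Whether any is anti-inflammatory cannot be decided until viability has been measured.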